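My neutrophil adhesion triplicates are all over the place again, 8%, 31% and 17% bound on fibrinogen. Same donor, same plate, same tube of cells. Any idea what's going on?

My best bet is uneven washing, since neutrophils on fibrinogen are easily dislodged by a pipette jet or aspirator. Skip the vacuum, add warm buffer slowly down the wall with a multichannel, and empty by gentle inversion. Use two or three identical washes without letting wells dry.

Next is uneven loading, because neutrophils settle and clump quickly. Hold them at room temperature without calcium and magnesium, restore these just before plating, and mix gently before each row. If you use calcein, read every well before washing and divide by its own input.

Patchy coating or edge effects come third. Dissolve fibrinogen at 37°C without vortexing, spin out aggregates and coat with 100 µL at about 100 µg/mL overnight at 4°C. Block consistently and use the inner wells of a 96-well plate.

To tell these apart, run six unstimulated wells and six with 50 nM PMA for 20 minutes, inspecting them before and after washing. Scatter before washing means loading, bare patches where the liquid lands mean washing, and clumps suggest premature activation. If loading is even and gentler washing doesn't help, make fresh fibrinogen. Should the scatter persist, replace washing with a five-minute inverted spin of the filled, sealed plate at about 50 g.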